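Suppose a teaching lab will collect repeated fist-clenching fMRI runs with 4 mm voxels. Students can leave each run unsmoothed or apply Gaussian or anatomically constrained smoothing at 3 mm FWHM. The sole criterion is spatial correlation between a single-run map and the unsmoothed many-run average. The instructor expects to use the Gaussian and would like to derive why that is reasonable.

Each voxel contains signal plus noise. Averaging with weights w that sum to one multiplies independent noise variance by Σw². A narrow kernel thus reduces noise while barely altering a broad signal pattern, raising correlation. Correlation also ignores uniform rescaling of z-values.

Trouble arises at 6–12 mm with Dice or absolute error, where both smoothers lose to none, or when a lead is credited to anatomy. Here only correlation at 3 mm counts, and on that the Gaussian beats both alternatives. Use the Gaussian and correlate the maps as planned.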